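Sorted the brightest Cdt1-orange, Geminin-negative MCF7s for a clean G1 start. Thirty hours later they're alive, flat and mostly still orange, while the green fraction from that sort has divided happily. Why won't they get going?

You most likely sorted cells that had already left the cycle. The Cdt1 reporter accumulates for as long as a cell stays in G1 or G0, so the brightest orange gate enriches for quiescent and some senescent cells. MCF7 cultures normally contain such cells, often with high p21. Your green cells were already committed to dividing, and their health argues against a general problem with the sort.

There are three possibilities worth separating, likeliest first:

- They are quiescent. Replate at 30 to 50% confluence in fresh medium with 10% serum and your usual insulin, and watch for another 48 to 72 hours. A gradual, staggered turn to green means the arrest was reversible.
- They are senescent. Flatness fits but doesn't prove it. Continued enlargement, no EdU uptake and strong senescence-associated beta-galactosidase staining after several days would support it, and then you need a fresh sort.
- Sorting stress or sparse plating arrested them. G1 cells are still sensitive to p53 activation and weak mitogen signals. Use a 100 micron nozzle at low pressure, collect into serum-rich medium and plate promptly with half conditioned medium. Avoid charcoal-stripped serum, since MCF7 needs estrogen.

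The quickest way to settle it is to sort the Geminin-negative cells into dim, middle and bright orange fractions, plate them at equal density and give EdU at about 1 micromolar for 24 to 30 hours. If only the bright fraction stalls, it was the gate. If all three stall, look at handling and medium.

For the real experiment, start with a culture at 50 to 60% confluence, fed the day before, and take dim to moderate orange cells, leaving out roughly the brightest quarter. For tighter timing, collect mitotic cells by shake-off and let them enter G1 together, although the yield is low. If your readout is imaging, simply film the green fraction and set each daughter's time zero at anaphase.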